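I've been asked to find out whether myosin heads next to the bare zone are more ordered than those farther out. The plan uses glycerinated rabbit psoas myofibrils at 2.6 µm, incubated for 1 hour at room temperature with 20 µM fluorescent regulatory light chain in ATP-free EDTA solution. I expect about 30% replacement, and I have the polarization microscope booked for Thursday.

Having no ATP means that this partial exchange happens in rigor. That leaves light chain brightest near the thick filament's center (and troponin C in the I-band), so extra label could masquerade as the order I'm seeking. Since results vary by lab, I'll check my intensity profile against uniform labeling smeared by my measured blur, fitting zonal densities if needed. All four parallel and perpendicular excitation–emission pairings will give me brightness-independent P2 = (3⟨cos²θ⟩ − 1)/2, for probe-to-filament angle θ. I'll judge order from P2, fitted with that blur.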